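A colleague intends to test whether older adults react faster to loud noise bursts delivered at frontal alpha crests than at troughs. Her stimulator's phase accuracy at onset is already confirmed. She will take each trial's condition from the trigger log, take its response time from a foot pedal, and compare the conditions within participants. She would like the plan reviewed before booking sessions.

I checked whether anything here depends on alpha phase just after the burst. About 60 ms after a loud sound, opposite conditions can look almost aligned under zero-phase filtering while remaining far apart under causal estimation, so claims about that period call for both methods. Her analysis uses only trigger labels and pedal times, and the labels are validated at onset, where targeting should be judged. She should compute each participant's crest-minus-trough difference and test those differences against zero, as planned. I recommend booking the sessions.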